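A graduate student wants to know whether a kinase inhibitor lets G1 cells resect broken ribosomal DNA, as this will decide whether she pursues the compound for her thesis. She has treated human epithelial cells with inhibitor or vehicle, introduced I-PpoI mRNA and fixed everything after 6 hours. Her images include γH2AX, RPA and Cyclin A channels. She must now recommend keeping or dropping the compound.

**1. The usual approach compares G1 RPA between treatments at 6 hours. What is wrong with it?**

Vehicle-treated G1 cells begin resecting by themselves at around 4 hours. The restriction she hopes to lift is clearest during the first 2 hours, so an effective compound could look useless at 6.

**2. What should she measure instead?**

She should sample both treatments at 0, 1, 2, 4 and 6 hours, verifying comparable early γH2AX. Within each Cyclin A class, she divides damaged cells bearing internal or peripheral nucleolar RPA by all damaged cells, thresholding against inactive nuclease. The deciding sample is the first with both classes damaged and vehicle S/G2 RPA above background. Expect 1–2 hours, but check, because lines differ.

**3. Which outcome justifies continuing?**

The compound should increase early G1 RPA that requires CtIP or MRE11 and is accompanied by RPA2 Ser4/Ser8 phosphorylation. An exclusively late effect concerns prolonged nuclease exposure and needs separate interpretation. Whether late resection reflects continually recut breaks or slow G1 processing remains unresolved.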